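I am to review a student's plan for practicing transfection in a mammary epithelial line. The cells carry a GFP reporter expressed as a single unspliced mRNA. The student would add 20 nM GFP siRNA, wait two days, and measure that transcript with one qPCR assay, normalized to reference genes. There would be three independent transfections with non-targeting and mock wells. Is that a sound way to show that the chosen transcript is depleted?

Most people would start with one assay for the target, and so would I. I would want more if the siRNA singled out one isoform among several, because in mammary epithelial cultures the unmatched isoforms can go up or down too. A target-only reading could then give a false picture of their ratio.

This reporter produces just one mRNA, though, so there are no other isoforms to track. The proposed assay answers the question, and the controls and replication are suitable. I will approve the plan as written.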